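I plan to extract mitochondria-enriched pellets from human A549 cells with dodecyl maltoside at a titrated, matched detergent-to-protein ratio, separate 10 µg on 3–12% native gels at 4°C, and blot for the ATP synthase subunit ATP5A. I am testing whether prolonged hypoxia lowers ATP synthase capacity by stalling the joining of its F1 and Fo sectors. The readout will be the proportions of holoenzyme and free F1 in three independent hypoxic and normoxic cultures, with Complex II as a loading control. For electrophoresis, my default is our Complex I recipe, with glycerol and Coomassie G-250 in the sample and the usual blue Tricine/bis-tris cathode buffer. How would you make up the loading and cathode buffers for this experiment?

The blot will show ATP5A wherever it ends up after the run, so an F1 band could be F1 that never joined Fo, or F1 that came off during handling. Your hypothesis concerns the first, and the antibody can't tell them apart.

What could pull it off? Dodecyl maltoside could, but you've titrated and matched that, and you're running cold. Then there's the Coomassie. It coats membrane proteins with negative charge, and together with a neutral detergent it can behave rather like an anionic detergent. ATP synthase can shed F1 under those conditions, and a recipe that preserves Complex I doesn't establish that this junction survives.

Would that cancel between conditions? Only if the enzyme were equally fragile in both. Prolonged hypoxia can alter membrane lipids and binding of the inhibitor IF1, so fully assembled enzyme might break to a different extent. That could repeat across all three cultures, with Complex II looking perfectly even, and pass for stalled assembly. Even equal breakage could bury a small real pool. So I'd want the dye out of both buffers, since cathode dye also reaches the sample.

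Can we do without it? Holoenzyme and F1 are both negatively charged at the gel's pH, so they should migrate unaided. I'd expect broader bands and unreliable size markers, but roughly 600 and 370 kDa species should still separate. Deoxycholate would sharpen them, at the cost of bringing back an anionic detergent.

I'd therefore run clear native gels. Load the extract in 50 mM bis-tris, pH 7.0, with your titrated detergent, 10% glycerol and 0.01% Ponceau S to mark the front. Use 50 mM Tricine and 15 mM bis-tris, pH 7.0, at the cathode, with no G-250 in either buffer. Because mobilities will shift, confirm the bands once with an antibody to a membrane subunit such as ATP6, which should label holoenzyme but not free F1.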